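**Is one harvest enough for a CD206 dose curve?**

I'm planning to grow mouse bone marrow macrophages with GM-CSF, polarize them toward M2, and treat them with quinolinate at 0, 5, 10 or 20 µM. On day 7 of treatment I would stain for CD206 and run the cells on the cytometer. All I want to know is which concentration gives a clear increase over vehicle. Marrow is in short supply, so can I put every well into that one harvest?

**Best answer**

Yes, one harvest will do. A week is too short when you give these cells kynurenine, which they must first process through kynurenine 3-monooxygenase and kynureninase. Its effect on CD206 is slight at days 6–7 and emerges by days 9–10. With that compound you would need a second harvest, plus an enzyme block before attributing the response to its receptor.

You are adding quinolinate, which lies downstream of both enzymes and raises CD206 within 6–7 days. Your harvest already falls in that window.

Split each mouse's cells across all four conditions, and match the vehicle and pH between wells. On day 7, detach everything the same way, block Fc receptors, and stain for CD206 alongside a viability dye. Gate on live, single macrophages, then divide the median fluorescence at each dose by that of the same mouse's vehicle wells. Count mice as your biological replicates.

Put all the marrow into the day 7 harvest, and choose the lowest concentration that consistently raises CD206 without reducing viability.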